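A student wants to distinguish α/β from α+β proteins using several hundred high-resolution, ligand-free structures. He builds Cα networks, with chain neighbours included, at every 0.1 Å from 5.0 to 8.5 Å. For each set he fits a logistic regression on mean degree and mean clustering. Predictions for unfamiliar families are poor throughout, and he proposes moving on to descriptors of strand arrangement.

Both of his classes contain helices and sheets. Why does that matter?

These averages pick up the contrast between all-helix and all-sheet proteins, which his comparison lacks.

When would the distance setting be to blame for overlap?

It is the main suspect when all-α and all-β proteins are compared only at 7 to 8.5 Å, missing the narrow window near 5.5 Å. His series already covers that window.

Should he proceed as proposed?

Yes. He should report the range tested, add features such as the fraction of parallel strand pairs, and evaluate them on withheld families.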